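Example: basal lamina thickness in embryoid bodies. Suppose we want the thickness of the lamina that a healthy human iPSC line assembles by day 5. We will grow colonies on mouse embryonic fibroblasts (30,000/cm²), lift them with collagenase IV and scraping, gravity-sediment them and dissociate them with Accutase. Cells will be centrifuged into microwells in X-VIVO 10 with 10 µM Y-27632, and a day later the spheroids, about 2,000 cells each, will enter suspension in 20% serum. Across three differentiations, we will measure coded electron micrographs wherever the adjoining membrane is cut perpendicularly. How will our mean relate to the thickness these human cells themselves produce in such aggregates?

Let's draw the aggregate we mean to measure, all human, beside the one we actually make. The main difference is that ours may contain mouse fibroblasts, because scraping lifts feeders along with colonies. They secrete matrix proteins that could join a human lamina, and an electron micrograph cannot tell the species apart. Coding the images and repeating the differentiation would not cancel this, since every batch shares it.

How much could they add? If we harvest roughly 200,000 to 400,000 iPSCs per cm², feeders start at about a tenth of the cells. Sedimentation leaves most loose fibroblasts in the supernatant, although attached ones come through, so a rough estimate is a few percent, or some tens per spheroid. Assuming the usual mitotic inactivation, they cannot expand. Accutase and centrifugation also remove much of the old matrix. The lamina in an embryoid body is normally supplied largely by its outer endoderm-like cells, which are heavy laminin and collagen IV secretors, and it assembles on the adjoining epithelial surface. To shift our mean substantially, the few feeders would have to rival that supply or gather along much of the interface. Local patches are more plausible than general thickening. Serum contributes fibronectin, but little ready-made lamina, and it is part of the culture condition we are asking about.

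Next we compare the section with the real sheet. Oblique cuts always overestimate thickness, so they would not average out. However, we measure only where the adjoining membrane is perpendicular, and even a 20° tilt adds only about 6% geometrically.

We should therefore expect our mean to be a reasonable estimate of the thickness these human cells assemble by day 5 under these conditions, with little feeder contribution. We should report it as the thickness in fixed, embedded aggregates, where a lamina is present.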